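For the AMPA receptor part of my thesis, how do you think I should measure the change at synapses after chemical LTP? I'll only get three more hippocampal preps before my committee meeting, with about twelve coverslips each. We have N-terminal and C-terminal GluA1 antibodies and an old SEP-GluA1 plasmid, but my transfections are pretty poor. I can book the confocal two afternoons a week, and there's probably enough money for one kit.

I'd measure endogenous surface GluA1 by live labelling with your N-terminal antibody, then quantify its intensity at PSD-95 puncta. That gives you a synaptic readout without transfection, and fixed coverslips can wait for your confocal slots.

At DIV 14 to 21, stimulate with 200 µM glycine for 3 to 5 minutes in magnesium-free buffer containing 20 µM bicuculline and 1 µM strychnine, then recover for 20 minutes with magnesium and no glycine. Add the antibody for the last 10 minutes, starting around 5 to 10 µg/ml. Rinse, fix for 10 minutes in 4% PFA with 4% sucrose, and apply the secondary before permeabilising and staining for PSD-95 and MAP2.

Give each prep three coverslips each of mock treatment, glycine, and glycine plus 50 µM D-APV to show NMDA receptor dependence. That leaves three for staining controls and mishaps. In the first prep, use those a few days early to check that your antibody labels live neurons.

Image about ten neurons per condition per prep, blinded and with identical, unsaturated settings. Draw masks from PSD-95 so that brighter GluA1 doesn't bias which synapses you count. Expect an increase of tens of percent, and plot each prep's mean, since your biological n is three.

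If live labelling is poor, try staining after brief fixation without detergent. Failing that, spend the kit money on surface biotinylation and blot with the C-terminal antibody, although this needs pooled coverslips and includes extrasynaptic receptors. SEP-GluA1 is only worth reviving if you need insertion kinetics.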